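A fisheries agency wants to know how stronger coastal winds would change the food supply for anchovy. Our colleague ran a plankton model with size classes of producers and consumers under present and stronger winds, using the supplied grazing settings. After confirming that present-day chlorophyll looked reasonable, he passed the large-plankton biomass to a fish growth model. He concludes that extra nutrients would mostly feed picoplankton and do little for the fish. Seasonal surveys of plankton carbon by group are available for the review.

Make the feeding threshold increase with grazer size before forecasting anything about anchovy. His settings give all grazers one low-prey refuge. This can hand even an upwelling coast to picoplankton at normal chlorophyll levels, starving the modeled route from diatoms through large zooplankton to fish.

For each grazer of volume V (µm³), he should set T = a·V^0.27 mmol C/m³, beginning at a = 0.012. Total its prey, weighted by size preference, to get F, and keep the surplus X = max(F − T, 0). Distribute a specific ingestion of gmax·X/(X + k)·(1 − exp(−ΛX)) across those prey, retaining his maximum rate gmax and half-saturation k, with Λ = 1 m³/mmol C.

Under present winds, he should compare this with a = 0.025 and a uniform threshold, changing nothing else. The surveys can test inshore and offshore composition, seasonal succession and the ratio of zooplankton to phytoplankton carbon. Only then should he rerun the wind scenario and fish growth. Support for the scaling is limited, so the agency should see how much the forecast depends on it.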